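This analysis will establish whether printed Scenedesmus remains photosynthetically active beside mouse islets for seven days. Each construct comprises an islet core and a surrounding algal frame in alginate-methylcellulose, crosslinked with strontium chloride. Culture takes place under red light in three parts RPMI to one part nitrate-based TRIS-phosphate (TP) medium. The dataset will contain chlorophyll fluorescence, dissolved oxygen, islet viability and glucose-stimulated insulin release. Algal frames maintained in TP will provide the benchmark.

Soak the constructs in TP for five minutes immediately after crosslinking, and base the primary analysis on this group. Once the ten-minute bath in 70 mM SrCl₂ is removed, TP must cover the whole construct before any co-culture medium is added. Log the duration and treat a short rinse as a protocol deviation, since it offers little protection. Direct transfer can cause delayed algal death that would be misread as incompatibility with islets.

The primary outcome is Y(II) = (Fm′ − F)/Fm′, with F denoting steady fluorescence in the light and Fm′ the maximum under a saturating pulse. Report it on days one, four and seven for soaked constructs, the TP benchmark and an additional unsoaked group. That group is needed because support for the soak is limited to a single strain.

Do not declare failure from day-one yield alone. Consult dissolved oxygen and greening, as recovery may take four to seven days. Compare islet viability with and without soaking, because the insulin stimulation index can remain acceptable despite extensive cell death.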